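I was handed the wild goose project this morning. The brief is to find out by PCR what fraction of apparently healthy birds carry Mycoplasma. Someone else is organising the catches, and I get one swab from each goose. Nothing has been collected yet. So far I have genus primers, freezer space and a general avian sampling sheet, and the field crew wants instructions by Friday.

My first decision is where the organisms will be. I instinctively think of airways, but that comes from chickens. In geese they favour the cloaca and reproductive tract, and I shouldn't assume that applies only to sick farm stock. Throat sampling could make common carriage look rare, however good my primers are.

So I'll ask for cloacal swabs, sterile and synthetic, turned gently against the lining 1–2 cm in. They'll travel cool in PCR-compatible medium and reach −20 °C that day.

My genus 16S screen needs an internal control for faecal inhibitors. I'll type positives for M. anserisalpingitidis, then M. anseris, M. anatis and M. cloacale, sequence 16S from the leftovers, and confirm a few of the first species through rpoB.

How sure am I? The evidence is slim and mainly from carcasses, so I trust the direction more than any rate. I'll request a subset swabbed at both sites and see which way the disagreements fall. I'll tabulate positives over birds tested by host and site, claiming nothing about disease.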